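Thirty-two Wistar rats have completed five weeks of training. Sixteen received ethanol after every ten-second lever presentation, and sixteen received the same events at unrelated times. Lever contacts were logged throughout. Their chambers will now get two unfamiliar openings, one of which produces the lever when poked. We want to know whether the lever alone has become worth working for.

Both openings attract background poking, so take D = active − inactive. Lever movement itself may sustain poking, so take D(paired) − D(unpaired). With ethanol cues, this difference may surface only in certain later sessions, and only among sign-trackers, which engaged the lever during training. Therefore calculate it over about four daily tests, comparing sign-trackers with other paired rats.

Masking by exploration is unproven, and brief habituation cannot guarantee first-day detection. Check your own timing, because the delay comes from one laboratory. Elsewhere, food cues commonly succeed in one session without reported habituation.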